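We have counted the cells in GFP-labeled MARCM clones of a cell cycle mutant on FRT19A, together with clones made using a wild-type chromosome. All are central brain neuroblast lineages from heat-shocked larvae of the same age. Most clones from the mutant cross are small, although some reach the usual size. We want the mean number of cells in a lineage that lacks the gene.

Green lineages come from recombination or from heritable GAL80 silencing, which leaves them heterozygous. Let matched unshocked larvae average b clones per lobe and induced larvae m. If induction leaves background unchanged and FLP leaks little, the false fraction is f ≈ b/m.

If heterozygotes grow normally, observed = (1 − f) × mutant + f × control, so the raw mean is too high. Rearranging gives mutant ≈ (observed − f × control)/(1 − f).

Treat this as a sensitivity analysis. Preferably, eliminate f by staining for the gene product and averaging only clones that lack it.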